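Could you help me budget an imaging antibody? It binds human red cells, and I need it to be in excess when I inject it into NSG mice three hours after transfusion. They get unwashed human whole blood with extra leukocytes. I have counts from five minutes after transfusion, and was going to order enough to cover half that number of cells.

Budget for more cells than you counted. At five minutes, many human cells are temporarily out of circulation, and with your preparation they apparently return over 2–4 hours. The three-hour count will probably exceed your early one, so halving it risks running short of antibody.

The increase is variable and not well characterized, so measure it in a few mice first. Include fluorescent mouse red cells as a tracer. Multiply the injected human cell number by the three-hour human-to-tracer ratio divided by the injected ratio, then cover the highest result with a margin.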